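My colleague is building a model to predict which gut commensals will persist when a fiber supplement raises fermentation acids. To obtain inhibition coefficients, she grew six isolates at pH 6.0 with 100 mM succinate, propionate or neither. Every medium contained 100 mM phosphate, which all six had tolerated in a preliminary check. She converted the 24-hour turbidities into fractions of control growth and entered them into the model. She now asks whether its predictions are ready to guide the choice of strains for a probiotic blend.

The strain choice should wait, because the coefficients may describe acid and phosphate acting together. A buffer tolerated alone can make an acid much more inhibitory, or make a mildly helpful acid look harmful. The model could therefore discard a strain that would do well in the gut, and her preliminary check could not detect this.

She should regrow each isolate with each acid, and with neither, at 0, 10, 50 and 100 mM phosphate, using three independent cultures and sterile blanks. Each finished medium needs its pH set, then measured before and after growth. She should divide corrected turbidity by the acid-free value at the same phosphate level, and test the interaction by fitting turbidity against acid, phosphate and their product.

The coefficients should come from the weakest buffer that limits drift to about 0.2–0.3 units. Where neighboring levels disagree, she should record final pH, run the model with each set, and see whether the chosen strains change. Little is known about how widely this interaction occurs, so one isolate cannot stand in for the rest.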